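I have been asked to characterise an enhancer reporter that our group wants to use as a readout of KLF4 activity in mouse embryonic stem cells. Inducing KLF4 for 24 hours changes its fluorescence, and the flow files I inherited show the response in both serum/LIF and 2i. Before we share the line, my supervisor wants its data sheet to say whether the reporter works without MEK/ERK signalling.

First I must repeat the induction in serum/LIF with 1 µM PD0325901 as the only inhibitor. That should keep phospho-ERK down all day, whereas the CHIR99021 in 2i brings it back from around 8 hours after a feed, even in uninduced cells. Nanog autorepression persists in 2i but is lost with PD alone, and our reporter could mislead us similarly.

I will adapt cells for at least two passages to serum/LIF with neither drug, PD, CHIR or both, and keep our usual 2i alongside. Each medium needs induced and uninduced wells in three biological replicates, so that I can compare ratios of background-subtracted medians. I also need to confirm KLF4 induction, since poor induction could mimic a lost response.

Findings vary among laboratories, so I will blot phospho-ERK and total ERK at 1, 4, 8, 12, 16 and 24 hours, with PD and 2i on one membrane. A response lost with PD but retained in 2i suggests dependence, which I would cross-check using 2 µM SU5402 without CHIR. I will write "ERK-independent" only if it survives verified suppression throughout.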